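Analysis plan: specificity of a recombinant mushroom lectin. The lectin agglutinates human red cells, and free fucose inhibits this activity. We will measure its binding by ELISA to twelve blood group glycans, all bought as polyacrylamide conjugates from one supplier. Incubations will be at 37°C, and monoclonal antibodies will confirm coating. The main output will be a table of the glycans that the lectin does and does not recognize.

Because a glycan can bind on one carrier and appear negative on another, we will also test all twelve as human serum albumin conjugates. Antibody staining establishes presence, but not accessibility to our lectin. Both forms will be coated side by side at 10 µg/ml and assayed at 37°C and 4°C, subtracting the matching glycan-free carrier. Phenotyped secretor and nonsecretor saliva will provide natural presentation.

Reproducible, specific signal on either carrier will count as binding. "No detectable binding" will require failure on both carriers at both temperatures with working controls. Negatives from one carrier, or contradicted by saliva, will remain unresolved.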